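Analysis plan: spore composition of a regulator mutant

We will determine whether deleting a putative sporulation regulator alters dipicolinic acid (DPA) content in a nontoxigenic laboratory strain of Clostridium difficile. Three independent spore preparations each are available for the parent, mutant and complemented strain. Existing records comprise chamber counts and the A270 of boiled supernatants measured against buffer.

Matching boiled readings will not count as evidence of normal content, because other absorbing material can conceal a near-total lack of DPA. Every preparation will supply its own control: equal aliquots will spend one hour either boiling or at 37°C before centrifugation. We will report both supernatant absorbances and ΔA270 (boiled minus unboiled).

Conclusions will rest on terbium fluorescence in both supernatants, with buffer-matched standards and verified spike recovery. High unboiled absorbance with little terbium signal will indicate interference, whereas substantial unboiled terbium signal will suggest leakage or premature germination.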